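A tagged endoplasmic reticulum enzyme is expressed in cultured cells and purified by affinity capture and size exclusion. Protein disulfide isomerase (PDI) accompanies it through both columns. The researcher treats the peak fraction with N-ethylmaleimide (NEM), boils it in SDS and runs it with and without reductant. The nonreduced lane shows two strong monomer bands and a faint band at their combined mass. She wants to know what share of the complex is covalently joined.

**Question 1. Does the faint upper band show that most of the complex is noncovalent?**

No. A PDI active site has two cysteines. The first bonds to the partner, and the second, the resolving cysteine, can break that bond. In the folded complex, the resolving cysteine can apparently stay buried beyond the reach of NEM. When SDS unfolds the protein, it attacks the neighboring bond before NEM catches it. A mostly linked complex can therefore run mostly as monomers. Extra NEM or time need not help, so a plateau does not prove complete trapping.

**Question 2. Which experiments should she do?**

She should first obtain the partners' molar ratio from a reducing gel, which measures association whether or not the bond survives.

The decisive step is to change the resolving cysteine to alanine and purify that complex too. She should mutate each active site separately and require migration like the wild-type complex, because the wrong site can trap a non-native species. If the enzyme folds poorly, she can co-express another isomerase that does not co-purify.

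Both preparations receive 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer and 5 minutes at 95°C. With equally loaded reduced lanes, she calculates:

Apparent linked fraction = 1 − (nonreduced monomer intensity ÷ reduced monomer intensity).

A wild-type value far below the associated fraction, with a large rise in the mutant, points to bond loss. Finally, she should mutate the enzyme's suspected linking cysteine. If the enzyme stays stable but loses PDI, association probably depends on the disulfide.

**Question 3. What can she report?**

She should give the wild-type value as a lower bound, beside the molar ratio and mutant value. The mutant may stabilize a transient bond, so it does not give exact wild-type occupancy. Burial is an inference, and the evidence is too narrow to supply a general correction factor.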